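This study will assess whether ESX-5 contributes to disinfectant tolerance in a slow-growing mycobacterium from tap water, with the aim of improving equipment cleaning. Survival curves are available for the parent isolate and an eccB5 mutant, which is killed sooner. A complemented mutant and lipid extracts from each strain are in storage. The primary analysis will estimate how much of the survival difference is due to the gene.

Confirming PDIM in the extracts would be the conventional first step. However, recovering ESX-5 mutants can select for permeable envelopes that retain this lipid. We will therefore compare ampicillin–clavulanic acid inhibition areas for all three strains in triplicate. Because the approach is unvalidated in this organism, a leaky control will establish a discriminating dose. Hypersensitivity shared by the mutant and complemented strain, with PE_PGRS secretion restored, will indicate a likely background defect. We will then attribute to eccB5 only the survival difference that complementation reverses, and confine that conclusion to this background.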